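Does a dark cell lack the protein that its reporter stands for? Soon after a mouse heart attack, most fibroblasts containing the activation protein αSMA show no reporter fluorescence, probably because the reporter lags. The "negative" fraction therefore holds many activated cells, which blurs comparisons. Any genetic tool may reach fewer cells than its label implies.

**Exercise**

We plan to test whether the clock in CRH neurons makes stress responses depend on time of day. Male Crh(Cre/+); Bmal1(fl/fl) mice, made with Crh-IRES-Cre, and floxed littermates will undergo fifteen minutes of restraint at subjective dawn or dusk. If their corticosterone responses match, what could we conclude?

**Solution**

Loss of a protein is being inferred from a tool's presence, and wherever cells escape, they can preserve function and hide an effect. Neurons retaining BMAL1 would be misfiled just as the dark fibroblasts are, so we could wrongly dismiss their clock.

One Cre copy can leave BMAL1 in paraventricular CRH neurons and daily corticosterone rhythms normal, presumably because recombination is incomplete. Results vary between labs, so co-stain CRH and BMAL1 in one-copy and two-copy mice. A later harvest helps in the heart, but the remedy here is dosage. If BMAL1 persists with one copy, test Crh(Cre/Cre); Bmal1(fl/fl) knockouts, with Crh(Cre/Cre); Bmal1(+/+) controls for effects of the knock-in.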